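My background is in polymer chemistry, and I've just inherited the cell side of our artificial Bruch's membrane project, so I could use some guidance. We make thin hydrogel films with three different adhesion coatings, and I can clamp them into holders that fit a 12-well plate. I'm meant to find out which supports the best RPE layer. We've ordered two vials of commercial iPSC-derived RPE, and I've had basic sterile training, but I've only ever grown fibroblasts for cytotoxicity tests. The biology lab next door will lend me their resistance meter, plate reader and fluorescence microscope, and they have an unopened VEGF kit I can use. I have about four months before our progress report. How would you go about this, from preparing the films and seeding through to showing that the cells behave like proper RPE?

I'd run one small attachment pilot, then one comparison lasting about eight weeks. Unlike fibroblasts, RPE need dense seeding and weeks at confluence, and repeated passaging makes them lose their identity.

1. In weeks 1–2, prepare the films. Sterilize by a method your chemistry tolerates, wash out residual reagents for several days, coat aseptically and equilibrate in medium. Check that holders seal and that VEGF can cross cell-free films with each coating.
2. In weeks 2–5, thaw one vial using the supplier's medium and protocol, and test attachment. Use their seeding density, typically around 100,000 cells/cm² or more. Check cell numbers now, reserving the second vial for the main run.
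3. Around week 5, seed four to six films per coating. Include commercial inserts with the supplier's recommended coating as positive controls, plus cell-free blanks. Feed two or three times weekly.
4. Photograph and measure resistance weekly. Look for cobblestones, increasing pigment and resistance rising to a plateau, commonly above 200 Ω·cm². Subtract the matching blank and multiply by exposed area.
5. After six to eight weeks of culture, collect 24-hour medium from both sides for VEGF ELISA. Multiply concentration by volume, expecting more basally (the film side). Polarized cells can still give a flat or reversed ratio, especially with shorter collections, and hydrogels or coatings may retain VEGF.
6. Fix in 4% paraformaldehyde for 15 minutes and stain for ZO-1 for junctions, and BEST1 or CRALBP for identity. Order antibodies early and check blank films for autofluorescence.
7. For polarity, have a histology facility cut 10 µm frozen cross-sections from half of each fixed film, practising on pilot films. Stain BEST1 and nuclei, image at about 63×, and divide mean basolateral by mean apical BEST1 intensity. Values above one indicate correct polarity.

Rank coatings first on sustained coverage and morphology, then on BEST1 polarity and resistance, with VEGF as supporting evidence only. Treat differences within film-to-film scatter as ties. If cells fail on the control inserts too, suspect the cells or handling. If they fail only on films, suspect adhesion, softness or leachables. A good-looking layer with low resistance often means a leaking clamp.

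This leaves about three weeks for delays and writing. If time permits, outer segment phagocytosis is the best additional functional test. Ask someone next door to supervise your first thaw, and never let films dry during feeding.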